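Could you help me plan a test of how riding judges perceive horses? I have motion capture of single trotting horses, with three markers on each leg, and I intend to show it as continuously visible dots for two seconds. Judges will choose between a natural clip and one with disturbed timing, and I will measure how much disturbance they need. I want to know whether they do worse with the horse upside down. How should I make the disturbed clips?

Start by giving the three joints within each leg different time offsets. Sliding whole legs out of step is tempting, but it could hide the cost you want. With two human fighters shown as short-lived dots, whole-limb shifts give about equal thresholds in both orientations, whereas within-limb thresholds roughly double with inversion.

That contrast isn't established for your horses, so interleave both schemes. Choose three legs and draw three random offsets. Either shuffle those offsets among each leg's joints or give one to each whole leg. Invert both clips on inverted trials, vary the offset spread to find 75 percent correct, and divide each judge's inverted threshold by the upright one.

You may wonder why the schemes differ for fighters. Possibly, broken limbs leave only the intact clip looking human, a difference that inversion weakens. Alternatively, whole-limb shifts may be spotted through lost synchrony at either orientation. Your plan doesn't depend on which is right. If the within-leg ratio is reliably larger, the choice matters for horses too, and you should build the main test on that scheme.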